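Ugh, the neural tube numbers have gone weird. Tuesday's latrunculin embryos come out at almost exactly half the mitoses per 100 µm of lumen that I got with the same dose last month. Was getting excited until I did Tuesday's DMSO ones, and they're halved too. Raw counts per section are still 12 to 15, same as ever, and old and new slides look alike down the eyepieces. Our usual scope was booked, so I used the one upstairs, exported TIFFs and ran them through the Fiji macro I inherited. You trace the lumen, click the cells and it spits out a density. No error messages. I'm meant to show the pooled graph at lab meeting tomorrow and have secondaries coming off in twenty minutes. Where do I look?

Look at the pixel size first. Your counts are unchanged, so the lumen must be measuring twice as long. The macro probably assumes your usual scope's calibration, while the upstairs pixels are half the size.

Open an old and a new TIFF, check Image > Properties, and compare with the original files' metadata, since export can lose the scale. Then search the macro for "Set Scale", "setVoxelSize" or a fixed conversion factor. If the metadata are missing, image a stage micrometer upstairs with Tuesday's settings.

Do your secondaries first, as you needn't retrace anything. Multiply Tuesday's densities by the assumed pixel size divided by the true one, and pool once the DMSO values line up. If you can't verify the scale by tomorrow, show each run relative to its own DMSO control.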